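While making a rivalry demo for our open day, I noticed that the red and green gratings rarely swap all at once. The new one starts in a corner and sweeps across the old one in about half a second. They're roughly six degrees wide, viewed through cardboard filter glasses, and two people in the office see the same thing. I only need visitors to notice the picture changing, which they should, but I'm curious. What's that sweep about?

You're seeing a travelling wave of dominance, a normal feature of rivalry and a sign that your demo is working.

The competition between the eyes is settled locally, in patches of visual cortex that each cover only a fraction of a degree near the centre of gaze. A six-degree grating spans many of them. As the neurons responding to the visible grating adapt, one patch flips and helps tip its neighbours, so the change spreads across primary visual cortex like falling dominoes. Half a second is about right for that size.

If you fancy playing with it, there are three easy things to try:

1. Briefly raise the contrast in one corner of the hidden grating. This will often launch a wave from that spot.
2. Shrink the gratings to a degree or less, or step well back. The swaps should become more nearly all-or-none.
3. Make the gratings into a narrow ring and look at its centre. You can then watch the wave run around it.

For the open day, leave it as it is. Asking visitors where the new colour starts is a good way to keep them looking long enough to see it change.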